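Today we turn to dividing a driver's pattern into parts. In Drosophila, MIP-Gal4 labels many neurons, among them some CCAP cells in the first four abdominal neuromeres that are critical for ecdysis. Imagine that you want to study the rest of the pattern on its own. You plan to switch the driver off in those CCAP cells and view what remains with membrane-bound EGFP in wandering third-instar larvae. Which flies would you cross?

If you said CCAP-Gal80, you chose by the name of the cells, and you will find some EGFP still in them. Burs-Gal80 and Pburs-Gal80, built from the bursicon genes that these same neurons express, each suppress the reporter there. So put one of those two together with MIP-Gal4 and UAS-mCD8-EGFP.

Then look at the result. Dissect at the stage you intend to score, include animals with no Gal80, and stain for both EGFP and MIP. Go segment by segment. You want the excluded cells to keep their MIP and lose their EGFP, while the neurons you care about stay labeled.

Please don't write in your notes that the CCAP promoter is weak, because the reason for the difference remains an open question. Remember also that the comparison comes from wandering larvae with this driver. At another stage, the bursicon lines are where you start, and the stain tells you whether to proceed. For the experiment in front of us, order Burs-Gal80 or Pburs-Gal80.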